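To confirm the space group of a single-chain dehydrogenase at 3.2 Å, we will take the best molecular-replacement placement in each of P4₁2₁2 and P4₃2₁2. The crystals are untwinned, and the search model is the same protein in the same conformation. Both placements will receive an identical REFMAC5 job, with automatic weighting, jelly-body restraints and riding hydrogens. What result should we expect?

The job includes something usually thought harmless because it has no parameters of its own, although such terms can still shift a score. Riding hydrogens in REFMAC5 at worse than 3 Å typically add half a point to R free, by an unknown route. A final refinement would therefore omit them, retain automatic weighting, and use homologue and jelly-body restraints in successive runs.

The penalty may well occur here, but it could mislead only in a close contest. With this search model, the correct space group should refine readily, while the wrong one should stay near 50%. Expect a gap of ten points or more, which even a two-point penalty could not reverse.

Run both jobs as written, and adopt the space group with the clearly lower R free.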